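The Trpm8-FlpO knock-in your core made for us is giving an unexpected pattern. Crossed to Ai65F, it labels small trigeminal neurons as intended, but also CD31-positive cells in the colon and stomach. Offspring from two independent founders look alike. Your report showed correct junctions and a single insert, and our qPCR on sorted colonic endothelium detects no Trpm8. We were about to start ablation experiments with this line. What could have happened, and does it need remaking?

The likeliest explanation is background from Ai65F, and I would not remake the line yet. The reporter has its own promoter and can make tdTomato in stomach and colon vessels without Flp, which fits both the matching founders and your negative qPCR. A single, correct insert also makes random integration unlikely.

The quickest test is to image colon and stomach from Flp-negative Ai65F littermates with the same staining and exposure. If their vessels are labeled alike, this signal is no reason to doubt your driver, and you can proceed, with effector-only controls. Hold the ablations until then, because if Flp is responsible, a genetically encoded Flp-dependent DTA or DTR could also destroy gut vessels.

If the controls are clean, Trpm8 may be briefly active in endothelial precursors. Ai65F permanently records past Flp activity, and the same design would probably give the same pattern. Alternatively, the design causes ectopic FlpO expression, through a retained selection cassette or a disturbed regulatory element. Both founders would share that, and junction checks would not reveal its effects.

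To separate those two, run FlpO qPCR on sorted tdTomato-positive endothelium, with trigeminal ganglion as the positive control. Include DNase treatment and a no-RT control, since FlpO has no introns. FlpO without Trpm8 means the allele is misbehaving. If both are absent, past expression is more likely, and in situ for both in embryonic and newborn gut can show whether it follows the native gene. Also confirm in thin optical sections that the red signal surrounds ERG-positive nuclei, as axons can run closely along vessels.

If ablation needs restricting, the most direct route is to deliver a Flp-dependent DTA or caspase AAV with a neuronal promoter to the adult trigeminal ganglion, allowing three to four weeks. For body-wide ablation, combine a sensory neuron Cre with a DTR allele requiring both recombinases, first checking the intersection with Ai65 in gut and ganglia. That approach also captures neurons that expressed Trpm8 only transiently, so measure overlap with adult Trpm8.

If FlpO is ectopic, remove any retained cassette first. A redesign is worthwhile only if it remains ectopic and neither restriction suits your experiment.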